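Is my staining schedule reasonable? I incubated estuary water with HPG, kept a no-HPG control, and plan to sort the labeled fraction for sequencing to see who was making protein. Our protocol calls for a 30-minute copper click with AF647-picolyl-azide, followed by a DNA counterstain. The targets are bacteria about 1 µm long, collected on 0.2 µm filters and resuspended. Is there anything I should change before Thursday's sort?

Your signal arises when HPG enters new proteins and the click reaction attaches dye to it, so brightness depends on how much new protein each particle holds. Free virions hold so little that they can disappear into cytometer noise. For them, the starting point is six hours under argon with 0.1 µM dye. You are sorting whole bacteria, which contain far more protein and usually label adequately in 30 minutes. Keep your schedule, click the no-HPG control identically, set your gate above it and sort on Thursday.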